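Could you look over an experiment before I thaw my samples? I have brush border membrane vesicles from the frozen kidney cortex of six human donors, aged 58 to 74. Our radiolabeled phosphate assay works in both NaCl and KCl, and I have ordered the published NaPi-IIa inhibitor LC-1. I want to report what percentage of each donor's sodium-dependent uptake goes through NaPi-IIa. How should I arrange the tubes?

Order BAY-767 too, because it is selective for NaPi-IIa. LC-1 also blocks the other SLC34 transporters, NaPi-IIb and NaPi-IIc, so it would put your answer roughly 20–40 percentage points too high. At your donors' ages, that could double it.

Give each donor 18 tubes, covering vehicle, BAY-767 and LC-1 in triplicate in both salts, all with 1% DMSO. Titrate the inhibitors beforehand from 1 nM to 100 µM. You may need the top concentration, which is also their solubility limit, so flag any curve that has not leveled off. Stop uptake after ten seconds at 25°C and pH 7.4.

Subtract KCl from NaCl uptake to obtain V for vehicle, S for BAY-767 and P for LC-1. The percentage you want is 100 × (V − S)/V. The LC-1 tubes divide the rest into NaPi-IIb/c, 100 × (S − P)/V, and non-SLC34 transport, 100 × P/V.

Confirm that V ≥ S ≥ P within error and that both compounds spare sodium-independent phosphate uptake and sodium-dependent leucine uptake. Summarize men and women separately.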